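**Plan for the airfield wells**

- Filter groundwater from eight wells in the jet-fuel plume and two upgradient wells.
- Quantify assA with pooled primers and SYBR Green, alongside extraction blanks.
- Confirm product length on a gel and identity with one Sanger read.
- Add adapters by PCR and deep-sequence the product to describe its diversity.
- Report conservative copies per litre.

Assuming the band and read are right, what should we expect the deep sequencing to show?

Save some original qPCR product for cloning, and withhold "conservative" for now. Be prepared for most sequence clusters to be unconfirmable as assA, with many matching unrelated genes. Your earlier checks can miss this because similar lengths run together and rare sequences vanish in a bulk read. With clean blanks, they do establish that assA is present.

Don't turn the cluster percentage into a correction factor. A few large assA clusters could hold most of the molecules. Count the reads in each cluster, remembering that the adapter PCR can shift proportions. Search the sequences as DNA and protein against a general database, read the annotations, and total the target, unrelated and unmatched reads.

To confirm that result, clone the saved product from a high-count well and an upgradient well, without further PCR, and sequence about 20 clones each. Upgradient water may contain real assA, so it provides a baseline but cannot test specificity.

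Keep the counts if target predominates and the gel has no extra bands. If many clones are unrelated, inflation is probable, so try new primers and recheck specificity and coverage. Until the product proves mostly target, report apparent copies that may be inflated.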